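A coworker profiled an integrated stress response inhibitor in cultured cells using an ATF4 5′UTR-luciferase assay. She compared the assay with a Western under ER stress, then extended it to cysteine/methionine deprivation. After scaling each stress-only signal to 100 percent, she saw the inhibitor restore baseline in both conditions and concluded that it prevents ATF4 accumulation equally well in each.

Matching baselines can arise because deprivation induces the reporter only weakly, leaving little room to see a surviving response. Scaling hides that weakness. With ISRIB, endogenous ATF4 can remain partly induced in starved cells whose reporter is fully suppressed, although the evidence is narrow.

She should examine unscaled induction, then collect blots and luminescence together under each stress, including unstressed cells, with and without inhibitor. Dividing the inhibitor's decrease by the stress-induced increase gives each readout's inhibition, provided that increase clearly exceeds noise. Only the blot values can support her comparison of ATF4 accumulation.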